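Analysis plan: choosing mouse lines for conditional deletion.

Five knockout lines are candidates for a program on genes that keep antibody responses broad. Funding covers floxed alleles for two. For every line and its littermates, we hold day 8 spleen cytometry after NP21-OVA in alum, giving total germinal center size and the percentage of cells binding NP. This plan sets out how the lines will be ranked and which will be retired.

These percentages arise as hapten-specific and carrier-specific B cells compete to populate germinal centers. Hapten density sets the avidity advantage, and at 21 NP per OVA the carrier-specific cells are nearly shut out. A knockout that intensifies dominance can therefore look normal. No line will be retired on the existing files, and ranking will use new data from responses in which both sides are present.

1. We will react 100 mM NP-OSu in DMSO with 10 mg/mL OVA in pH 8 carbonate buffer at 1:1, 5:1 and 10:1 molar ratios, overnight at room temperature. Products will be cleared and dialyzed into PBS.
2. Loading will be estimated from (A430/4230)/(A280/30590), with targets of about 3 and 9.
3. Every batch will be piloted in wild-type mice at 100 µg intraperitoneally, mixed 1:1 with alum. Work proceeds only when day 8 spleens show OVA leading with one batch and NP with another, with both minorities clearly measurable. This requirement matters most.
4. Each line and its controls will be divided between those batches. Live B220+ Fas+ GL7+ cells will be stained in parallel with NP-PE and fresh OVA tetramer (monobiotinylated OVA and streptavidin-PE, 4.1:1 molar, two hours on ice).
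5. Each mouse's score will be its frequency of the specificity that leads in controls divided by the other frequency. Both frequencies, their sum and germinal center size will accompany it.
6. Lines whose scores exceed controls under both batches will rank highest. Before committing funds, we will compare naive precursors, measure serum IgG1 to both targets, and exclude OVA epitope masking by ELISA.

B cell-specific deletion will then test whether the effect is intrinsic, and may recover only part of it. A negative mixed chimera will not disqualify a line. Because the approach has support from just one gene at day 8, later breadth will need its own measurement.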